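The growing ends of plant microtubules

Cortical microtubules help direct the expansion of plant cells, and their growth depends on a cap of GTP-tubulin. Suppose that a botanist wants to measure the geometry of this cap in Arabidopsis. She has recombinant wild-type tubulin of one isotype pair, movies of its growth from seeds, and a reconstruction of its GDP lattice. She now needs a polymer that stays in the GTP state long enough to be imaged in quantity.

The tempting design replaces the catalytic glutamate of α-tubulin with glutamine in every dimer. In human tubulin, however, this αE254Q polymer curves, assembles too rapidly and probably reveals only half the cap's expansion. A better mimic contains about one part Q to four parts of the asparagine mutant, αE254N. Mixing probably interrupts small distortions that would otherwise add up along the lattice.

The proportion has not been established for plants and must be found experimentally.

1. Make both equivalent mutants, and begin with 2 µM Q, 8 µM N and 1 mM GTP.
2. Measure seeded growth at constant total tubulin, covering 5–30% Q, both pure mutants and wild type, with about 40 nM fluorescent EB3.
3. Fit a saturating exponential to the speeds, and take the fraction that matches wild type with straight, uniformly labelled filaments.
4. Require agreement in on-rate, nucleation, stiffness and protofilament number, and check incorporation by mass spectrometry.

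Geometry should come from unsymmetrized maps of undecorated polymers and be reported as an estimate from a mimic.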